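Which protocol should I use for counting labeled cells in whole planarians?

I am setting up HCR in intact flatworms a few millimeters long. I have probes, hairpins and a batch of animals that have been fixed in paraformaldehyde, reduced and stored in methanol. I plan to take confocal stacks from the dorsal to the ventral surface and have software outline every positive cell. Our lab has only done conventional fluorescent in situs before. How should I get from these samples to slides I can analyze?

Best answer: Make two main changes. Permeabilize with DEEP-Clear S1, and wash the probes out at room temperature.

Your conventional protocol probably uses proteinase K. In HCR, digestion helps label reach the interior but barely brightens individual cells, and segmentation needs both. An SDS soak helps with neither. S1, a mixture containing THEED, Triton X-100 and urea, markedly improves both, and adding proteinase K to it gains nothing.

1. Rehydrate your animals and bleach them in formamide/peroxide.
2. Incubate in S1 for 30 minutes at 37°C. It was designed to remove pigment, but use it even though your worms are now white. Wash in SSCT (5× SSC, 0.1% Triton X-100).
3. Prehybridize for 30 minutes, then hybridize with 10 nM probes for two hours, both at 37°C. Overnight is unnecessary.
4. Wash four times for 30 minutes in HCR wash buffer at about 23°C. Expect roughly triple the signal you would get with 37°C washes.
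5. Rinse in SSCT, equilibrate in amplification buffer, and amplify overnight at room temperature with 60 nM of each hairpin.
6. Wash in SSCT for over an hour. Post-fix for ten minutes in 4% paraformaldehyde, quench for ten in 0.125 M glycine, and wash again.
7. Mount in ProLong Glass for long scans, or in 80% glycerol or Fluoromount-G for slightly more signal. Avoid Scale S4, which abolishes HCR fluorescence.

Inspect single deep planes, since projections can hide a dim interior. Plot cell intensity against depth at fixed settings, and check automated counts by hand at your greatest depth. Cooler washes are less stringent, so include a biological negative and a no-probe control.

The evidence is narrow and concerns signal quality in small Schmidtea mediterranea. For other species or larger worms, compare S1 with digested and untreated samples first.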